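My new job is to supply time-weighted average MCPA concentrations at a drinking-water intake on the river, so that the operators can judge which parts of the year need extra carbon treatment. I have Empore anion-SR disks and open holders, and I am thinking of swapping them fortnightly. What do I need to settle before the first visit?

I'll fit a 0.2 µm polyethersulphone membrane over each disk, which won't noticeably delay MCPA uptake. Uncovered disks can turn fragile after around a week in river water, though that's only anecdote from tank exposure. They can also equilibrate sooner and scatter more, which would hurt my averages.

If I ever need them bare, I'll test their durability at this intake and tentatively start with screens lasting one to four days. For this job, I'm using covered disks, and I'll confirm that MCPA uptake stays linear for fourteen days before booking fortnightly swaps.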